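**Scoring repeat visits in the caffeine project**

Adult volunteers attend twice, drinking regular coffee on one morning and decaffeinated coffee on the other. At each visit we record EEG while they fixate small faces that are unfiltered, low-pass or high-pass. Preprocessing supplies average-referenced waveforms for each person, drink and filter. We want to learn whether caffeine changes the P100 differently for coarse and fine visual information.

1. **Set PO7 and PO8 as the scoring channels throughout.** The customary O1, Oz and O2 can all show a negative peak for small, central high-pass faces, probably because fine detail evokes an overlapping negativity. Pooling them with lateral channels would mix opposite signs for one filter, and a caffeine effect on the negativity could pass for a P100 change. Excluding Oz alone does not solve this.

2. **Check polarity before running the script.** Display all six drink-by-filter grand averages at these five channels, with scalp maps at about 100 ms. Keep them separate, because the positive conditions can swamp a reversed one in an overall mean. Other labs have had mixed results, so our own plots must settle the matter.

3. **Approve only channels with a positive-going peak in all six plots.** O1 and O2 may qualify in some setups. Never choose by the strength of the caffeine or filter effect, as that biases the test.

4. **Fix one search window for both visits.** Start at 60 to 140 ms and move the end later until every peak has space on either side. Depending on the lab, the high-pass P100 comes sooner or later and is bigger or smaller than the others. Allow for a peak near 140 ms without expecting one.

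5. **Log the voltage and time of the highest local maximum.** Do this for each person, drink, filter and channel. Requiring a local maximum stops a rising slope from being scored as a peak.

6. **Look at every pick.** It must precede the N170, the negative peak at P7 and P8 between 130 and 200 ms, or it may be a later rebound. Mark missing peaks and look for inversion. If picks pile up at a limit, enlarge the window and rescore both visits.

7. **Test amplitude and latency with drink, filter and hemisphere as repeated factors.** The drink-by-filter interaction addresses our question. Describe latency shifts cautiously, because residual overlap can move a peak without any change in processing speed.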